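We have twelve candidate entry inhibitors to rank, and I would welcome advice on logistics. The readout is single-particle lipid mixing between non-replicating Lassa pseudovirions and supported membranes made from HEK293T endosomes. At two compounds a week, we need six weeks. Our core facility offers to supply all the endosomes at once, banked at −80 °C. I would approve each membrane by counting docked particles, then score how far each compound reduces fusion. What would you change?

Change the order with the facility. Membranes made from endosomes frozen at −80 °C are malformed and do not support fusion, yet particles dock on them as usual. They would pass your approval step and then give exactly the picture you expect from a good inhibitor.

1. Request three fresh deliveries, one per fortnight, with a written instruction to hold them at 4 °C and never freeze them.
2. Retire each preparation two weeks after isolation. Expect it to have lost around 25% of its activity by then.
3. Accept a session only if the membranes look smooth and particles fuse in the vehicle control.
4. For each membrane, divide fusing particles by docked particles. Calculate percentage inhibition as 100 × (1 − treated fraction / vehicle fraction), using vehicle from the same day and preparation.

That pairing stops an ageing stock from flattering the compounds tested last. The 25% is only a planning figure, so do not adjust any result by it. Decline the frozen bank and arrange the three deliveries.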